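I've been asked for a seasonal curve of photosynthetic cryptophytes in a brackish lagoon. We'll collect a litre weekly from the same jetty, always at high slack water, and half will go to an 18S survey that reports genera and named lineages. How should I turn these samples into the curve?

Tides are the obvious worry, but sampling at one tidal stage covers that. What remains is whether a label can vouch for a cell's way of life in a new habitat. Unexamined populations often share a supposedly exclusive label. Sorting zebrafish cells by a macrophage reporter also collects other immune cells, whose genes then get attributed to macrophages.

Genus names would be my reporter. In fresh water, cryptophytes lacking chloroplasts apparently fall within photosynthetic genera. For a lagoon that's only a suspicion, but I could end up reporting heterotrophs as algae.

So I can't get a photosynthetic curve just by deleting the known heterotrophs, CRY1 and Goniomonas. I'll fix cells from each spare half litre, label them by CARD-FISH with a general cryptophyte probe, and score each for chloroplast fluorescence, checking that known phototrophs still glow. A separate CRY1 probe should show how many colourless cells that exclusion misses. My curve will be plastid-bearing cells per millilitre.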